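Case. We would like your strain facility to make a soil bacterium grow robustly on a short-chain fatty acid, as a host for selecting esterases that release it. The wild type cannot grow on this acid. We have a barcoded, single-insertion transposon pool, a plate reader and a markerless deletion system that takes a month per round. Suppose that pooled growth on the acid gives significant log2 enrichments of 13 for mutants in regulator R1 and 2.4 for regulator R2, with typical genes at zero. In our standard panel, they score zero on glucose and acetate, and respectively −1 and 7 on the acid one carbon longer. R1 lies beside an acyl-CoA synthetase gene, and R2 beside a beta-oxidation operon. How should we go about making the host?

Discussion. A score of 13 is roughly 8,000-fold enrichment, against fivefold for R2, so the tempting course is to delete R1 and stop. Before spending a month on that, I would ask what the smaller score means.

R2 mutants might simply grow faster on everything, but their zeros on glucose and acetate exclude that. They might be feeding on acetate released by R1 mutants, but they have no advantage on acetate either. Their score of 7 on the longer acid, together with the neighbouring operon, suggests instead that losing R2 releases beta-oxidation enzymes. R1's position suggests that it restricts activation of your acid to its CoA ester. Both assignments are inferences, but they would place the regulators at consecutive steps of one pathway.

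That changes how the scores should be read. Every R2 mutant in this pool still has intact R1, so it can gain little from extra oxidation capacity while entry remains restricted. Its fivefold gain was measured under that handicap. Likewise, R1 mutants need only outgrow a population that cannot grow at all, so their enormous enrichment is compatible with slow growth or a long lag. A single-insertion pool never tests the combination, which could be much better than either alone.

Could R1 insertions act by driving the adjacent synthetase or leaving an active regulator fragment? That is possible, and the score of −1 on the longer acid is too slight to settle it. A clean deletion might then fail, but keeping a selected insertion avoids that risk and also saves a round.

I would therefore plate the acid-enriched pool, where R1 mutants should be plentiful, identify a clone by its barcode, and delete R2 in it straight away. Make the clean R1 deletion in wild type during the same month, as a start on a marker-free version. Then compare lag, rate and yield against the R1 parent in the plate reader, at the acid concentrations your esterases should release. I think it more likely than not that the double mutant will be clearly better, and that is the host I would build.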